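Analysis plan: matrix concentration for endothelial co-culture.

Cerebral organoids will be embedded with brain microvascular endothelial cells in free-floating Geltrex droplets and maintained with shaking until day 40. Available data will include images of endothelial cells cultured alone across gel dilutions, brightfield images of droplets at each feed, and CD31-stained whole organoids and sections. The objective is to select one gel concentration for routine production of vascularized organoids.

The default will be 80% Geltrex. Endothelial-only images will not be used to select or exclude concentrations. They omit the process by which a degrading droplet delivers cells to the expanding organoid, where networks form even if few develop in gel alone. They also omit mechanical stress, and droplets already break easily at 60%.

Organoids will be assigned to 70%, 80% or 90% gel from one lot, each with 2,000 cells per µL of final mixture and the same transfers and shaking. This local check is needed because existing evidence is narrow and breakage is unquantified.

Survival will be calculated as intact droplets divided by all droplets embedded, and droplet area will be tracked over time. CD31-positive coverage, junction density and free ends will be measured per organoid, with ingrowth confirmed in sections. Network scores will always be reported beside survival.

A lower concentration will be adopted only if networks on organoids are inadequate at 80% and the softer droplets survive. Better branching alone will not suffice. No conclusions will be drawn about perfusion, barrier tightness or inflammatory responses.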